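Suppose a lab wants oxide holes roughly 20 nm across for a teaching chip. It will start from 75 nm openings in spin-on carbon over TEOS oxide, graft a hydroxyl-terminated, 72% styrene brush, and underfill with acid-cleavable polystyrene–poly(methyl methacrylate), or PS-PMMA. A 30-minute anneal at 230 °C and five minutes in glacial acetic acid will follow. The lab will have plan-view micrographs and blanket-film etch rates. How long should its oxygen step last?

Let H be the polymer height above the floor and d the depth of the cavity left by the dissolved PMMA. The oxygen must remove p = H − d. A plan view supplies neither quantity, and calling a dark opening a through-hole amounts to assuming that p is nearly zero. In this stack, p is tens of nanometers.

First, measure p in a few transmission electron microscope cross-sections. This measurement matters more than any later refinement. Section a brush-only template too. If it also holds thick residue, improve the rinse and repeat. A thin brush layer alone would need only the normal short clean.

Second, find the directional oxygen etch rate at the cavity bottom, v, from sections before and after a partial etch. The blanket rate need not apply there.

Third, add an overetch fraction, e, so that

time = (p/v) × (1 + e).

For illustration, p = 28 nm, v = 4 nm/s and e = 0.25 would give about 9 seconds.

Fourth, multiply that time by the mask erosion rate, add the loss expected during the oxide etch, and confirm that the mask is thicker than the sum.

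In this system, 10 seconds of inductively coupled oxygen plasma, 210 seconds of CHF3 plasma and a tetramethylammonium hydroxide strip produce oxide holes a little over 20 nm wide, with almost no diameter change. The times need recalibrating for each tool.

The derivation requires no explanation for the plug, although a PMMA-wetting floor between PS-wetting walls is the leading suspect. If flat wetting samples show that the floor prefers PMMA, a neutral or PS-wetting floor is the first thing to try, followed by fresh sections. For the present chip, use the three-step recipe with the oxygen time calculated from p.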